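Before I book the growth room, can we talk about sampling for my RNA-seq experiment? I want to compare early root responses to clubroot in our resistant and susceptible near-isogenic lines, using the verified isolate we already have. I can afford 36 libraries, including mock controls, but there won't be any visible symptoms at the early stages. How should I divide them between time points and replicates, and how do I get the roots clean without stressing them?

I'd use two lines, two treatments, three time points and three biological replicates, with mocks at every harvest because young roots change quickly. Sample at about 2, 5 and 10 days after inoculation to span root hair infection and early cortical infection. If you mainly want subtle differences between lines, two time points with four replicates gives more power and leaves four libraries spare.

Make each replicate a pool of six to ten plants from an independent block, with positions randomised and mocks in separate drip trays. Inoculate seedlings at 7 to 10 days old with 1 ml of 10 million spores per ml, and give mocks a similarly prepared healthy root extract. Harvest at the same hour each day.

For clean roots, grow in washed sand or a sand-rich mix at about pH 6, which falls away far more easily than peat. Submerge each pot in water at room temperature, ease the roots out, rinse twice, blot, cut and freeze in liquid nitrogen. Aim for under two minutes per plant, with identical handling throughout.

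Grow extra plants to confirm infection by root hair staining at the early harvests, and keep about ten per line and treatment for gall scoring at five weeks. Hold off on library preparation until those show the expected phenotypes, and freeze a fourth replicate as insurance against poor RNA.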